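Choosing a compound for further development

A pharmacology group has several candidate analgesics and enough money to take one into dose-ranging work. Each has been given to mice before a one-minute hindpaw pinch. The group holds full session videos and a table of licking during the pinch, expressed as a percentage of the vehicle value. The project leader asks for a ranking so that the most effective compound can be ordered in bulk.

Low licking scores arise when pain eases, but also when it intensifies and paw shaking takes over. Ranking on this table could therefore promote a compound that worsens pain.

Before ranking, measure shaking seconds alongside licking, and score licking over a fixed period after clip removal, initially five minutes. Vehicle controls should quiet quickly. Set aside compounds that increase shaking and prolong later licking. Rank only those that lower responding without substituting another pain behavior or impairing movement. Because competition between the behaviors remains unproven, check each animal's sequence of bouts.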